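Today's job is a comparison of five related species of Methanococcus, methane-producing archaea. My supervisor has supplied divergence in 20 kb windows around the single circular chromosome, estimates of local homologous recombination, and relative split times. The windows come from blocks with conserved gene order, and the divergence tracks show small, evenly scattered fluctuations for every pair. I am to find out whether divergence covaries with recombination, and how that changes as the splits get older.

Would pooling mislead me? It can when fast-diverging, highly recombining chromosome ends mask a negative interior relationship. This chromosome is circular, with no broad elevated region, so there is nothing to trim.

I will use every window as usual, calculate each pair's divergence–recombination covariance, and plot it against split time, resampling the same blocks across pairs for uncertainty. The slope reflects how substitution rate covaries with recombination, unless ancestral diversity explains it. Reports on this relationship disagree, so I will check that the interval excludes zero before interpreting its direction.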